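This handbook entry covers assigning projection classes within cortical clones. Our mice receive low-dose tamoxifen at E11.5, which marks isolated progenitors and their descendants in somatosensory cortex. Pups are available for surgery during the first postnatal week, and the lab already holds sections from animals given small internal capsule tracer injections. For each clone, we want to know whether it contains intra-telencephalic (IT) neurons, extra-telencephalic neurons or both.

1. Saturate the corpus callosum with 0.5% fluorescent cholera toxin B at P5, because many IT neurons later withdraw their callosal axons.
2. Examine the opposite hemisphere at P10. Require labeling in most upper-layer neurons, since poor filling hides IT cells.
3. Call a clone member IT only if it carries callosal tracer. Small capsule injections mainly reach E13.5-born neurons and miss their non-callosal E12.5 siblings, so scoring by exclusion makes clones seem to start with IT production.
4. List cells that neither route labels separately, because their class remains unproven.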